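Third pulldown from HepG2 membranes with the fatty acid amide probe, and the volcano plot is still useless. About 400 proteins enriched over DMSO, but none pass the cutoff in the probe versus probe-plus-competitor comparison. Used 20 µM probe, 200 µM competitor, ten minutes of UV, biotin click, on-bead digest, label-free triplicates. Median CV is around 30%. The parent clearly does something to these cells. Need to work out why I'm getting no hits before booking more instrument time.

My best bet is that 20 µM probe is swamping specific binding with membrane labeling. Enrichment over DMSO mostly reflects that background, so 400 proteins says little about specificity.

- I'll lower the probe first, trying 0.2, 1 and 5 µM, with a 30 minute competitor preincubation and one to five minutes of UV on ice. This also helps if the probe binds more tightly than the parent, when a tenfold excess may barely compete at a real site.
- The competitor may be aggregating at 200 µM, leaving little free excess. I'll check it after spinning and try 20 to 50 µM against 1 µM probe.
- Noise could hide partial competition. With 30% CVs and triplicates, even twofold changes can fail multiple-testing correction. Five replicates with TMT or DIA and moderated statistics would help.
- FAAH or other hydrolases may be consuming the amides, which an LC-MS stability check with and without a hydrolase inhibitor would reveal.

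Before booking anything, I'll run the titration with and without competitor, click on a fluorophore and scan a gel, including a no-UV lane. I'll also rank the existing data by competition ratio and check whether imputation hid proteins that vanished with competitor.

A competed band would justify another run, although scarce targets may be invisible on gels. If nothing competes, I'll confirm that the probe reproduces the parent's cellular effect, then label intact cells, since the target may be soluble. If the probe is inactive, I'll try thermal proteome profiling with the parent.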